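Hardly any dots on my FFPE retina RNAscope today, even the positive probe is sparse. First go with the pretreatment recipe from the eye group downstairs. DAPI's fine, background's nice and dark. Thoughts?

My best bet is that the borrowed pretreatment doesn't suit your sections. A sparse positive control points to the tissue or the assay, so leave the target probe alone for now. Good DAPI doesn't tell you the RNA is intact or accessible.

These are the causes I'd consider, likeliest first:

1. The pretreatment was too gentle. Eye recipes are often softened to keep retina attached, or written for fixed frozen sections, so ask what theirs was designed for. The usual FFPE starting point is 15 minutes of target retrieval at 98 to 102°C, then Protease Plus for 30 minutes at 40°C. Check the buffer temperature after adding the slides.

2. The recipe includes an alkaline peroxide bleach for pigment or autofluorescence. If so, suspect this first, as alkali probably degrades RNA before the probes bind. Omit it or, for the multiplex fluorescent kit, bleach after AMP3 and rinse well before the first HRP, when probes are bound but dyes aren't on yet. Check PPIB against an unbleached neighbour. The kit's own peroxide block stays put.

3. Something slipped during detection. Check reagent dates, amplifier order and that the oven holds 40°C. Warm the probes for 10 minutes at 40°C, and keep sections wet from protease onwards. For the multiplex kit, match each HRP to its probe channel and try fresh dye at 1:750.

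4. The RNA is degraded. Delayed or brief fixation, old blocks and long stored sections all lose signal. Cut fresh sections from deeper in the block, or try a newer one.

You can separate these in one run using only control probes. Take three fresh retina sections and give one the eye group's recipe, one the standard conditions, and one 25 minutes of retrieval with standard protease. Add a dapB section at the harshest condition and an ACD control pellet slide with its recommended pretreatment. Use Superfrost Plus slides baked for an hour at 60°C, since retina lifts easily.

If the pellet fails, look at reagents and handling. If stronger pretreatment rescues the retina, keep the mildest condition giving at least four PPIB dots per cell with clean dapB. Judge that in the inner nuclear and ganglion cell layers, because photoreceptors are too crowded to score easily. If only the pellet works, switch blocks, ideally to eyes fixed promptly in 10% NBF for about 24 hours.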